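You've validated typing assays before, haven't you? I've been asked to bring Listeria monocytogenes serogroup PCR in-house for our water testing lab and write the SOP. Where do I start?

I haven't validated assays myself, but I'd start with the Doumith 2004 multiplex and the EU Listeria reference laboratory's protocol. It separates groups IIa, IIb, IIc and IVb. Use pure colonies already confirmed as L. monocytogenes, since its prs control detects other Listeria too.

Begin with the published primer concentrations, 53°C annealing, 35 cycles and a 2% gel. Before drafting, get a reference strain for each group, plus L. innocua, and run these with a blank every time.

Agree acceptance criteria with your quality manager, then test about 30 independently typed isolates blind, repeating a subset across operators and days.

The SOP should cover containment (including pregnancy risk), extraction, separate pre- and post-PCR areas, band interpretation and referral of atypical patterns. Report PCR serogroups, as each includes several serotypes. Some 4b and 1/2a strains in water have lost or gained markers and read as IIb, even on repeat. Mark IIb "serotype unconfirmed" unless checked by core-genome MLST clustering or full O and H serology.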